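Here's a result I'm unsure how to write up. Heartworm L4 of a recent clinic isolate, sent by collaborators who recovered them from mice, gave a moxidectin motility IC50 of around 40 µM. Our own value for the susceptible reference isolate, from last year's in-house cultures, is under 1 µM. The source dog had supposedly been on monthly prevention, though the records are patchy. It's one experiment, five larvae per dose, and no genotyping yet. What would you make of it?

I wouldn't call this resistance. The likeliest explanation is how the larvae were reared. Even in a susceptible isolate, mouse-reared L4 can need tens of micromolar moxidectin for paralysis, around a hundred times more than cultured L4. This is probably because cultured larvae are stunted and frail despite moving well, though the cause and exact size of the shift are uncertain. Your assays were also a year apart, moxidectin may be precipitating or binding to serum and plastic at 40 µM, and five larvae per dose gives a very loose estimate.

Resistance remains possible, but motility distinguishes resistant from susceptible heartworm poorly, and both values are far above the concentrations that protect dogs. With patchy records, missed doses could easily explain the infection.

The quickest useful step is to genotype leftover larvae or the dog's microfilariae for the published resistance-associated SNPs. Ask the clinic for purchase records and previous heartworm tests, and for a microfilarial suppression test if the dog is still untreated. If you repeat the assay, run both isolates together, both mouse-reared and the same age, with fresh drug, matched DMSO, blinded scoring and about 20 larvae per dose across three batches. Extend the series to at least 100 µM if it stays dissolved. If the reference also needs tens of micromolar, rearing probably explains the gap. Confirming resistance would ultimately need a controlled efficacy study in animals.

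For now, you could write: "In a single experiment with five larvae per concentration, mouse-derived L4 gave a moxidectin motility IC50 of approximately 40 µM. Our historical reference value (below 1 µM) came from cultured larvae, which can be far more drug-sensitive, and is not directly comparable, so the isolate's resistance status remains undetermined."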